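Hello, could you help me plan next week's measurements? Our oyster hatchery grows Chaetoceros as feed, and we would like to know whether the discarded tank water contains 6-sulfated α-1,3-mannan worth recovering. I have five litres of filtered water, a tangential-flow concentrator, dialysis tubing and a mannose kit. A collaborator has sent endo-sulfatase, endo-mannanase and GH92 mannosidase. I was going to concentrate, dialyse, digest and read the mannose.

Put anion exchange before the digest. Concentrated diatom exudate can block active enzymes entirely, so a blank from your plan would be inconclusive. Start with a 1.35 M NaCl wash and 2.5 M elution, confirm by acid hydrolysis which fractions are mannose-rich, and desalt. Add an exo-acting mannose-6-sulfate sulfatase too, because your three enzymes mostly release sulfated mannose, which the kit misses. The interference is poorly characterised, so before accepting a negative, check that spiked pure mannan raises the signal equally in purified sample and buffer.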